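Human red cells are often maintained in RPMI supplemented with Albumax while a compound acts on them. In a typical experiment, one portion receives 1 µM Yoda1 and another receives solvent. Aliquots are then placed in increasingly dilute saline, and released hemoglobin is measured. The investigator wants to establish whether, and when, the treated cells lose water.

Water follows solute, so the loss accumulated by time t is approximately proportional to

∫₀ᵗ (net potassium efflux − net sodium influx) dt.

If an assay needs a cation deficit D, and the mean excess efflux is r, detection takes t ≈ D/r. A waiting time borrowed from another solution fails whenever r differs.

Potassium leaves through the calcium-activated Gardos channel. With 2 mM calcium in saline, t is 30 minutes or less. In RPMI/Albumax, t is near 6 hours, and curves should match vehicle for about the first 3. RPMI's lower calcium probably explains this, although that is unproven. Calcium signals and shape changes appear within minutes, but neither measures the accumulated deficit.

The design must span both timescales. Collect treated and donor-matched solvent samples after 0.5, 3, 6 and 24 hours at 37 °C, and include a half-hour positive control in the calcium saline. Fit each curve's half-lysis tonicity and subtract solvent from treated, reading negative values as dehydration. The six-hour estimate has limited support, so refine it with intermediate samples.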